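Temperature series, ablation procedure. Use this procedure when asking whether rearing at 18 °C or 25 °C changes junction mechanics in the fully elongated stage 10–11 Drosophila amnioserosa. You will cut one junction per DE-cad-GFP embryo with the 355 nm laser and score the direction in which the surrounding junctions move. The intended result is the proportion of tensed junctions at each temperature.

1. Image Histone-RFP alongside DE-cad-GFP. Surrounding junctions here usually move inward, and occasional outward movement accompanies cutting the underlying nucleus, a link based on correlation rather than a designed test.
2. Take stacks at 0.3 µm steps, because the laser can damage nuclei below the junction's plane.
3. Compare projections from 0.8 s before and 4.8 s after cutting to establish the direction of movement.
4. Check every outward case for a nuclear hit, since such a cut does not isolate the junction. At both temperatures, log those cases separately and never score them as tensed.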